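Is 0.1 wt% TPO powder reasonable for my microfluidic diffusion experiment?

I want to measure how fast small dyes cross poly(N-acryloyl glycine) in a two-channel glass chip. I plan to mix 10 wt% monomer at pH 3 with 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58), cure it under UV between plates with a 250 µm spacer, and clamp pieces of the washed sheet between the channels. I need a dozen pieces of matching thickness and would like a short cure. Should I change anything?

Your loading is fine for this job. The case where it causes trouble is making particles from flowing droplets. With 25 wt% N-acryloyl glycine in a coaxial glass device, 0.1 wt% powder gives a size coefficient of variation above 50%, most likely because its surfactant upsets the way droplets pinch off. For that work you would drop to 0.001 wt% and irradiate for about 20 minutes.

Your gel, however, is cured between plates and only meets the chip as a finished sheet. The spacer sets its thickness, and there is no droplet formation to disturb. In a 10 wt% film, raising the powder to 0.1 wt% roughly halves the gel time, so cutting it back would just slow you down.

I would proceed in the ordinary way.

1. For 10 g of solution, use 1.0 g of monomer and 10 mg of powder, with water for the balance and the pH adjusted to 3. Shield it from light so that it does not start curing early.
2. Clamp the plates evenly around the spacer and fill the gap without bubbles, which would leave holes for dye to leak through.
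3. Illuminate the whole area evenly. Find the gel time with a spare film and expose the real ones well beyond it, because a gel forms before all the monomer has reacted.
4. Use the same lamp distance and exposure for every sheet so that the networks are comparable.
5. Wash in several changes of water to remove leftover monomer and surfactant, then equilibrate in your running buffer.
6. Cut the pieces and measure their swollen thickness, since that is the distance the dye will travel.

Raising the monomer to 25 wt% would make the films gel within seconds, but it would also change the network whose permeability you want to know. Keep your 10 wt% monomer and 0.1 wt% powder, and cast the sheets as planned.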